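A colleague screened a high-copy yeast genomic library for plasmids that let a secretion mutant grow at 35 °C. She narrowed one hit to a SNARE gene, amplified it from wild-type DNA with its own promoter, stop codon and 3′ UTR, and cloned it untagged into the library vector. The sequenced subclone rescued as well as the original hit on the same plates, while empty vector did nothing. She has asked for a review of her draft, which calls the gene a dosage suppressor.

Most readers would accept the subclone as confirmation, and here they would be right. That reading fails when a library insert ends inside the gene, adding a vector-encoded tail, and the confirming construct carries a C-terminal tag. Both can then rescue because the protein's end is altered, even when the normal protein cannot. Her subclone, however, is untagged and ends at its native stop codon. It makes wild-type protein and matches the library plasmid side by side. She should keep the term dosage suppressor and proceed with the draft.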